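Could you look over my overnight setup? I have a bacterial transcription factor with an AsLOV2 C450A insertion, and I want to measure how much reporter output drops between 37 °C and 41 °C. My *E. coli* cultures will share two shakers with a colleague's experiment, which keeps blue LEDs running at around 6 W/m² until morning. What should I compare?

Most people would simply compare the two shakers, trusting C450A to ignore the LEDs. However, that mutation only offers dependable protection against brief handling light. Sixteen hours at your irradiance delivers about 350 kJ/m², enough to switch such hybrids off despite shaking. Your 37 °C signal could fall roughly tenfold, hiding the thermal response.

Shield both sets from light without restricting airflow, then divide fluorescence per OD at 37 °C by that at 41 °C. Few constructs have been characterized, so leave an extra 37 °C culture uncovered to check yours, confirming its temperature.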